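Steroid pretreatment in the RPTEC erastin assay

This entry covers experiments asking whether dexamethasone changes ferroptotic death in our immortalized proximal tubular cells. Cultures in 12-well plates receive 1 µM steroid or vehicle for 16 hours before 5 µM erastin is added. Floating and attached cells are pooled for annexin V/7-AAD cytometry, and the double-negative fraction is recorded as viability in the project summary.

1. Seed plates for 12, 16, 20, 24 and 28 hours, extending until most controls die. One harvest is insufficient because early sensitization can turn into protection within hours.

2. Compute R = viability with dexamethasone and erastin / viability with vehicle and erastin for every replicate and harvest. Keep times separate, since pooling can cancel opposite effects.

3. Test the treatment-by-time interaction, and require R below 1 followed by R above 1 before recording reversal. A gap that simply closes can also produce an interaction.

4. Measure glutathione, ferritin heavy chain and labile iron in both phases, including steroid-only wells, because iron restriction may outweigh weakened antioxidant defenses. For iron, apply 1 µM FerroOrange in serum-free medium for 30 minutes and read immediately, unwashed.

5. Verify late protection with LDH and C11-BODIPY, and check rescue by ferrostatin-1 and deferoxamine, since viability staining cannot identify ferroptosis.

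6. Knock down the glucocorticoid receptor and ferritin separately before assigning a mechanism. Reversal has been established in only one line, and iron's role is still inferred from correlation.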